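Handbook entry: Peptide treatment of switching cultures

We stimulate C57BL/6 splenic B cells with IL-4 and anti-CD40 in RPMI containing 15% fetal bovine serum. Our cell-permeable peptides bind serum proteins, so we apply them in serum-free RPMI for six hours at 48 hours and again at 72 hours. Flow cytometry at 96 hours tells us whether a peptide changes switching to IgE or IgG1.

1. Add 100 ng/mL corticosterone or dexamethasone during both treatments, keeping the stimuli present. Serum glucocorticoids support IgE switching, so even these brief withdrawals lower it. The steroid restores switching without adding protein.

2. Supplement peptide and vehicle wells equally, because the steroid itself affects IgE.

3. Compare vehicle wells with identically washed cells kept in serum, and adjust the steroid until IgE matches. The starting dose is not optimized and could overshoot.

4. Approve the medium on IgE itself, because IgG1 stays nearly normal even without the steroid.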